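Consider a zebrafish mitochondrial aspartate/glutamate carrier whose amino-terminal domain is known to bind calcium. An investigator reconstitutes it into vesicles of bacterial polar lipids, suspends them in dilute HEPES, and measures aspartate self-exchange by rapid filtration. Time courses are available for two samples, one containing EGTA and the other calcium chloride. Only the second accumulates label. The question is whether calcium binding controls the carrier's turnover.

These samples cannot settle the question. At low ionic strength, anionic lipids rely on divalent counter-ions, and chelation can abolish uptake, apparently by destabilising the vesicles. Restoring calcium then imitates activation.

The remedy is to hold free magnesium near 1.5 mM while calcium varies. Prepare Chelex-treated buffers, and form the vesicles in 5 mM EGTA with about 3 mM ultrapure MgCl₂. Include magnesium in every subsequent column and wash. Assay in 20 mM HEPES, pH 7.4, and 5 mM EGTA, with or without about 6 mM CaCl₂, correcting the pH afterwards. Without calcium, the magnesium required is free + total EGTA × free/(Kd + free), where Kd is the apparent value under assay conditions. With calcium in excess, nearly all magnesium is free.

Compare initial rates per mole of incorporated protein for the wild type, the isolated transport domain and a folded binding-site mutant. Regulation is supported only when the wild type alone responds. Because the membrane explanation rests on indirect evidence, test leakage if the mechanism matters.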